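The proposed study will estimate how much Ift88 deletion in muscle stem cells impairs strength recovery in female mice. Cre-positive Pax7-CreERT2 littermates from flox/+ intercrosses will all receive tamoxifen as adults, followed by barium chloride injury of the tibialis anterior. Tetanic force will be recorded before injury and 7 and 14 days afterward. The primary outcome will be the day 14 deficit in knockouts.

The control group will contain only +/+ mice, and genotype will enter the analysis with three levels. In young males recovering from gastrocnemius notexin injury, heterozygotes regain intermediate force, and their stem cell ciliation is intermediate as well. Treating them as controls there narrows the apparent knockout deficit. That pattern has yet to be established for females or for barium chloride, so we will check it directly.

Recovery will be each animal's post-injury force divided by its own baseline. The primary contrast will be flox/flox minus +/+. The contrast of flox/+ with +/+ will be reported at both time points with confidence intervals.

Uninjured myofibers from at least four mice per genotype will be stained for PAX7 and detyrosinated tubulin. Blinded scoring will yield one ciliation value per mouse, and clear loss in knockouts will verify deletion.

A secondary pooled analysis will be allowed only if deletion is verified and heterozygotes closely match +/+ in ciliation and recovery, within margins fixed beforehand. If they are lower, or the intervals are too wide to tell, they will remain separate.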